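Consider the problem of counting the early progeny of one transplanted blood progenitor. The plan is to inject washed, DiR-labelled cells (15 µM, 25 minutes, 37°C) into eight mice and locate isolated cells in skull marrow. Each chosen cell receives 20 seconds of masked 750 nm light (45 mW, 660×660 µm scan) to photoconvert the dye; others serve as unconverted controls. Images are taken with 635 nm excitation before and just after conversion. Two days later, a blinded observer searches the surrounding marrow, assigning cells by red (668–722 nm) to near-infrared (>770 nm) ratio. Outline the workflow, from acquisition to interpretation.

The mark must last two days in a living animal, so could converted DiR drift back to its original ratio? Conversion chemically alters the dye's conjugated chain, and cells have no plausible way to rebuild it. Both forms remain anchored in membranes, and division dilutes them together. Only a large, selective loss of the red product would erase the distinction, which is unlikely over this interval. A few divisions should leave dimmer cells that are still clearly red-shifted.

First, record each isolated cell in both channels at fixed settings, mapping its position against bone and vessel landmarks. Convert it, then image again to confirm that its red-to-near-infrared ratio has risen. Use these measurements and the unconverted controls to set a threshold.

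After two days, relocate each site and collect stacks through the surrounding marrow. The blinded observer subtracts background, calculates ratios and counts cells above threshold. Summarise the counts by founder and mouse. One marked cell indicates no detected division, two indicate one division, and three or four indicate a second round of division among the locally retained progeny.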